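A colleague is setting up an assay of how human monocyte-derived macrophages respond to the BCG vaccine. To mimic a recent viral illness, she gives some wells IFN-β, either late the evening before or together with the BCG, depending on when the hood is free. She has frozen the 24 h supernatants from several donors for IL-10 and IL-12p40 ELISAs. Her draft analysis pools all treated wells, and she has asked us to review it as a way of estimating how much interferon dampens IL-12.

The same dose of IFN-β can move a macrophage's IL-12p40 output in either direction, depending on when it arrives. In mouse macrophages infected with Mycobacterium tuberculosis, addition near infection lowers IL-12p40 and TNF-α, whereas addition 8–12 h earlier raises them. IL-10 goes up either way, so it cannot tell her which has happened. Her pooled average could therefore blend opposite effects into an apparent lack of effect.

The evidence for this reversal is thin and may not carry over to human cells or BCG. She should analyze her frozen samples separately by schedule, then test the question directly.

1. Give each donor's cells one dose of IFN-β at 12, 8, 4, 2 or 0 h before BCG. Infect all wells together and harvest them together 24 h later.
2. Apply one washout rule throughout, so that early exposure is not confounded with whether interferon remains during infection.
3. At each lead time, divide the treated concentration by that of the same donor's matched BCG-only wells. Use independent experiments to estimate the size of this ratio and where, if anywhere, it crosses one.
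4. Measure IL-10, TNF-α and IL-1β alongside IL-12p40. Claim a reversal only if simultaneous addition lowers p40 in the same experiment in which pretreatment raises it.
5. Repeat each schedule with an IL-10 receptor blocking antibody and an isotype control. Compare proportional changes, because blockade raises the baseline.
6. If she also wants to know what the cells' own interferon does, block the type I IFN receptor in a separate arm. The result need not be the opposite of adding IFN-β.

Her report should state one effect for each schedule. Any claim about bioactive IL-12 needs its own IL-12p70 measurement, and these cultures cannot show whether the vaccine would protect a person better or worse.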